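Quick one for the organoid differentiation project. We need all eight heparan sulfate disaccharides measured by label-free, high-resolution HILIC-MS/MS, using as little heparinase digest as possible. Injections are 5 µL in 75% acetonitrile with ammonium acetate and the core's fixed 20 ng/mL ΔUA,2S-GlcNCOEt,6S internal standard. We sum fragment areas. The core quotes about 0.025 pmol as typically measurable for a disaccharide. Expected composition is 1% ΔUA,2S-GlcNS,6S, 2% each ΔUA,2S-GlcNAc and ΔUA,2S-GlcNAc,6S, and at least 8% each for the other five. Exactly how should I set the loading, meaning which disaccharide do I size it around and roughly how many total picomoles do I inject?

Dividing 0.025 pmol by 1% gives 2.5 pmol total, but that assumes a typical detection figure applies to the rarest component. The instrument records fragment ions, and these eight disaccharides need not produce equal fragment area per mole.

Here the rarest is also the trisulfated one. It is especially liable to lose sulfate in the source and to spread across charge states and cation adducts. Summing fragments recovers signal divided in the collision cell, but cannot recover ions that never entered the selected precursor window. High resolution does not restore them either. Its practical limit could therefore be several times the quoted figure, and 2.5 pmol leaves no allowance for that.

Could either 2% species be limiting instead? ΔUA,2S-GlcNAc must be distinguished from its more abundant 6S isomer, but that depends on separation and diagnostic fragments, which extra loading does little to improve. As ΔUA,2S-GlcNAc,6S enters the source, nearly 0.2 pmol of internal standard probably arrives close beside it, being the same molecule with one extra CH₂. That dose stays fixed however little digest I load. Any signal it contributes to the analyte's channel gets summed with the real fragments, so I need to ask whether background sets a higher floor than weak response does.

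I cannot calculate that from the structures. It took measurement to show that this standard's background can leave this analyte needing about ten times the usual amount, whereas the trisulfated species tends to manage at the quoted figure despite its fragility. Support for that factor is limited, and the mechanism is unknown. Taking it as a guide, 0.25 pmol divided by 2% gives 12.5 pmol, which also supplies five times the quoted level of the trisulfated species.

I will size the loading around ΔUA,2S-GlcNAc,6S and inject roughly 15 pmol total, or 3 pmol/µL. Because the background risk may differ with our lot, I will first inject the internal standard alone and read that analyte's channel.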